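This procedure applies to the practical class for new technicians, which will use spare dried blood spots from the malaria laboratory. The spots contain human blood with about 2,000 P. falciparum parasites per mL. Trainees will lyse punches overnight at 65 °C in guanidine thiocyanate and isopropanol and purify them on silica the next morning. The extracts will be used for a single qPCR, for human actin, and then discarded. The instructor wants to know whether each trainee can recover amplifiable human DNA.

**Use the overnight schedule as planned.** Long, hot lysis in this buffer is a problem when the aim is to detect scarce P. falciparum. In low-density laboratory spots, the parasite signal disappears for an unknown reason while actin improves, and that work calls for one to two hours of lysis with a low-density positive control. This class measures only human actin, for which overnight lysis works.

1. Prepare 3 M guanidine thiocyanate with 16.7% isopropanol by volume. A shared batch of buffer means that differences between trainees will not come from different recipes.
2. Give each trainee punches of the same size, and clean the punch between cards. This keeps the input similar and limits carryover.
3. Have each trainee include a punch of unused paper. People shed human DNA, so this blank is needed to show that the signal comes from the blood.
4. Cover the punches with buffer, close and label the tubes, and incubate overnight at 65 °C. The long incubation gives a good actin signal and fits the two-day timetable.
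5. Purify on silica in the morning, completing the washes and the drying spin. Residual guanidine or alcohol can inhibit PCR.
6. Run actin qPCR with a known human DNA sample and a no-template well. These separate faults in the PCR from faults in a trainee's extraction. A parasite control is unnecessary, because no parasite result will be read.
7. Examine the controls before the samples. If a blank amplifies, find the contamination and repeat the affected work. If a blood extract gives no actin while the known DNA amplifies, have the trainee extract another punch.
8. Record the outcome as human DNA detected or not detected, since that is all the assay measures. Pass each trainee whose blood extract amplifies clearly and whose blank is clean, and keep the overnight incubation for the next class.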